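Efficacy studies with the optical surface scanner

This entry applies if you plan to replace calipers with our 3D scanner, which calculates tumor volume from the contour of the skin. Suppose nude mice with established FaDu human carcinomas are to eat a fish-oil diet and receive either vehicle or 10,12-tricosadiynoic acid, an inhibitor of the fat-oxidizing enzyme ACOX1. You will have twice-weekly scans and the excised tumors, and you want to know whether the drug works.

In this model and diet, the drug reduces non-necrotic cancer cells in sections without detectably changing caliper size. Whether a scanner does better is unsettled, but it also measures bulk, so count cells too.

1. Harvest both groups after equal treatment times, so that duration cannot explain a difference.
2. Fix in 4% paraformaldehyde, embed in paraffin and cut 5 µm sections. Log tears by group, because these tumors tear easily and damage can distort counts.
3. Dewax, block endogenous peroxidase to limit background, and heat in 10 mM citrate, pH 6.0, to expose antigens.
4. Mark carcinoma cells with pan-keratin antibody (Dako M3515, 1:50), a peroxidase-linked secondary and fluorescent tyramide. Add Hoechst 33342 (1:1000) to distinguish nuclei.
5. Scan whole sections at 20× to avoid selecting fields. Count non-necrotic, keratin-positive cells in QuPath with treatment concealed, so that expectations cannot steer scoring.
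6. Recut if the group difference follows the tearing.

Report the counts beside the scanner volumes, and judge the drug on both.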